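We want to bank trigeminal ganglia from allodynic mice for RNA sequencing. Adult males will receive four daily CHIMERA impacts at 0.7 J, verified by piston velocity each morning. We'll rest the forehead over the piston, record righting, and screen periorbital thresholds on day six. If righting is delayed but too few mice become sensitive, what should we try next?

Most people would suspect an underpowered piston, but your daily calibration covers that. What remains unmatched to any standard is the point of delivery. An adequate stimulus in another location can produce the obvious general response and largely miss the pathway you want.

Forehead hits could knock your mice out while leaving their ganglia little affected. Raising the energy might then just add injury, and you would bank tissue that says little about headache.

The available evidence, though slim, is that bregma impacts cause periorbital allodynia and raise trigeminal Egr1. Those about 5 mm forward leave thresholds near sham, with a similar righting delay. So check placement first, ideally before starting. Ink the piston, align the head by external landmarks, and run a bregma group as a positive control beside shams, still at 0.7 J. Look for lower thresholds on day six and raised ganglion Egr1 around day seven before you pay for sequencing.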